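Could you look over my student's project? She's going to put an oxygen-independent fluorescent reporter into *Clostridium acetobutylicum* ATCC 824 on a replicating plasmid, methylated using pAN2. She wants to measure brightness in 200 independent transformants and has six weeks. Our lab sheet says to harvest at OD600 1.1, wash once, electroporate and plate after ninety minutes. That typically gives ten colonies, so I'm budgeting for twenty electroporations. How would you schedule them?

Before booking twenty, change how she prepares and recovers the cells. The procedure below gives about 3,000 times the yield of a method like yours. She should follow all of it, as nobody has established which change matters most.

1. Grow 320 mL anaerobically in 2×YTG at 37°C, and harvest at OD600 0.2–0.25.
2. Wash twice in ice-cold anaerobic buffer containing 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄, pH 7.4.
3. Resuspend in about 1.6 mL and add DMSO to 10% (w/v), even for same-day use.
4. Chill 590 µL with at least 10 µg of plasmid for two minutes. Pulse at 2.0 kV, 25 µF and infinite resistance in a cuvette that holds that volume.
5. Recover in 10 mL of warm anaerobic 2×YTG for at least four hours, then plate dilutions on selective medium.

The improvement varies from lab to lab, so in week one have her run your sheet alongside with the same DNA and compare transformants per microgram. If the new procedure clearly wins, confirm it with another batch in week two and pick her 200 colonies from those plates.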